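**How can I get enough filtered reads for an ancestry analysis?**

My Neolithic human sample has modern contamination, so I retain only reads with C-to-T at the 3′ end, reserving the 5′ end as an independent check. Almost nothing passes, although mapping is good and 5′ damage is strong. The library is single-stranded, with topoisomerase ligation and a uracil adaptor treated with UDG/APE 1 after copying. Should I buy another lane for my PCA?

Rebuild the library first. Your digestion probably removed the signal that your filter selects. It cuts ancient uracils before fill-in completes the copies, which can flatten 3′ damage while sparing 5′ damage and mapping rate. More sequencing will not repair that.

Use the same extract, substitute an abasic dSpacer for the adaptor's uracil, skip both enzymes, and use uracil-tolerant polymerases. Watch a blank and dilutions, as very low inputs give more dimers this way. The effect is not widely tested, so verify C-to-T at both ends before filtering for your PCA.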